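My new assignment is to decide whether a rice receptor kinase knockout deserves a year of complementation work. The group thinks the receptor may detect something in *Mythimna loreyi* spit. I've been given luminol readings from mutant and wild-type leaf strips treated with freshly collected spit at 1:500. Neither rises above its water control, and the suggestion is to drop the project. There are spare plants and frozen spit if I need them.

I can't judge the receptor until I can see a wild-type response. Raw spit from this insect suppresses luminol emission at the very dilution used, so these flat traces could conceal a real difference between genotypes. Boiling probably won't rescue them, and a lower dose would weaken the stimulus too.

What I need is dialyzed spit. I'll spin it, load the supernatant into a 3.5 kDa membrane, and leave it overnight in cold water with several changes. Then I'll check the retained material at working strength, without tissue, using a 2 µM H2O2 spike. Recovery is (spiked sample − unspiked sample) / (spiked water − unspiked water), and I want it near one.

Next I'll dose rested strips of both genotypes at 1:100, corrected for volume gain, and read them beside water controls at zero, one, three and five hours. If the wild type responds and the knockout responds less, complementation is justified. If they respond equally, I still can't exclude a receptor for a small elicitor lost through the membrane.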